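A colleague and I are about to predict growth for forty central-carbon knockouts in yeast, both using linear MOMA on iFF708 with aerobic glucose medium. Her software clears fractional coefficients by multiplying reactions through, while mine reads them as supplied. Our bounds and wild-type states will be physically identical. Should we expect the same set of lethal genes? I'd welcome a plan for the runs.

You may get different sets. A reaction multiplied by θ carries 1/θ of the flux, so linear MOMA charges a different price for the same chemical adjustment. In iFF708, rescaling can switch lethality calls. Whether differences as ordinary as yours are enough needs checking.

First, make a test copy with four reactions on competing routes multiplied by 0.01, 0.1, 10 and 100. Divide their bounds and wild-type fluxes by those numbers.

Next, set up a turnover objective. Split reversible reactions into nonnegative directions and compute tₘ = Σᵢ max(Sₘᵢ, 0)vᵢ for each intracellular metabolite, from coefficients S and fluxes v. Minimize Σₘ|tₘ(mutant) − tₘ(wild type)| under steady state, bounds and the knockout. Here θ cancels, which secures consistency without proving accuracy. Watch for simultaneous forward and backward flux faking turnover.

Then run several knockouts with both objectives in all three copies, comparing optimal growth and flux ranges in original units. If the optimal turnover distance moves, look for a coding or numerical error. If only MOMA moves, you should both adopt turnover.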